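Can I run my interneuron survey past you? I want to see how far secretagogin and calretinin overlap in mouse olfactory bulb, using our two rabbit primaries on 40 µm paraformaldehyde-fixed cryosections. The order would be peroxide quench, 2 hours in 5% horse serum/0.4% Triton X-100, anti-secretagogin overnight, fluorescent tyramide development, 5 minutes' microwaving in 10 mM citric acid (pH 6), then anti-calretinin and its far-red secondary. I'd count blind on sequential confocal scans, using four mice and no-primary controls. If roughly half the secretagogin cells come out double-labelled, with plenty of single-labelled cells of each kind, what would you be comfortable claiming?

If this overlap turned out to be false despite clean controls, I would look first at the microwave step. Any rabbit anti-secretagogin that survived could bind the far-red secondary, and sections lacking both primaries would never show it.

How likely is that? Boiling citrate generally strips or denatures bound antibodies while leaving covalently deposited tyramide, although five minutes in a 40 µm section deserves a thought. To explain this result, carryover would have to make half the secretagogin cells convincingly positive while sparing the rest. I would expect it instead to produce a faint copy of the whole secretagogin pattern, strongest in the brightest cells or at particular depths. Plenty of secretagogin-only cells argue against that, especially if bright ones sit beside double-labelled cells. A section processed fully with only anti-calretinin omitted would confirm it cheaply.

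The other error those controls would miss is merging two tightly packed neighbours into one cell. Sequential scanning limits bleed-through but doesn't prevent that. Still, confocal planes are much thinner than these cell bodies, so scoring matching outlines through the stack should leave far too few mistakes to account for half the population.

I would be comfortable claiming that secretagogin and calretinin mark substantially overlapping but non-identical populations, with roughly half the secretagogin-positive cells in the sampled layers containing detectable calretinin. I would report this by layer and calculate the reverse fraction separately, since it needn't be half. The staining alone wouldn't establish that the double-labelled cells form a distinct functional class or lineage.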